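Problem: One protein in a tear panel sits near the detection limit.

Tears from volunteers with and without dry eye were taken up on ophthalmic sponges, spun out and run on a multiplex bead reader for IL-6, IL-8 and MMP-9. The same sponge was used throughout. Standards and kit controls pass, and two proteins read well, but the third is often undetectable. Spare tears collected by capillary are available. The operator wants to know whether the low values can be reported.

The usual response is to trust the values because every sample met the same sponge, but that only makes any loss consistent. Absorbents can retain one protein while releasing others, and kit controls never touch the sponge. Even a constant fractional loss understates concentrations and can push weak samples below detection.

1. Split several capillary samples, both weak and strong, into equal aliquots. Allow one per candidate absorbent and one control.
2. Load them into identical centrifugal filters holding comparable amounts of each absorbent, with none in the control.
3. Spin them alike, and assay all three proteins with matched aliquots on one plate.
4. From the standard curves, calculate percentage recovery as 100 × absorbent concentration / control concentration.
5. For each protein, choose the material with high, consistent recovery. Keep a single sponge only if it passes for all three.

If the choices differ, collect with separate pieces suitable for the eye, and never pool their fluid. Until you have checked, do not read an undetectable value as absence. Retest whenever the brand or panel changes.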